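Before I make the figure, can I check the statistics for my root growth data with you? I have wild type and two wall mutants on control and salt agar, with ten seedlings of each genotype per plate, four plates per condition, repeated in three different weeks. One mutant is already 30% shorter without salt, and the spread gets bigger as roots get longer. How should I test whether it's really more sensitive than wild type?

Test the genotype by salt interaction on log root length, using a mixed model. Logs compare proportional reductions, which allows for the mutant starting shorter, and should also even out the spread.

1. Give every plate a unique ID, since salt is applied to plates and seedlings sharing one aren't independent.

2. In R, with lmerTest, fit `lmer(log(length) ~ genotype * salt + week + (1|plate) + (1|plate:genotype))`, with week as a factor. Check that the residual spread is now roughly even.

3. Use emmeans to compare each mutant's salt effect with the wild type's, applying Holm correction to those two contrasts. Back-transforming gives a ratio of ratios. If wild type keeps 60% of its length and the mutant 45%, that is 0.75, and a confidence interval wholly below 1 supports greater sensitivity.

4. Check that the effect points the same way each week. If it varies much, calculate the contrast per week and test those three values, accepting lower power.

If seedlings were transferred onto salt, analyse only growth after transfer, since earlier growth dilutes the effect. For the figure, show raw lengths with plate means coloured by week, beside each genotype's percentage of its own control with confidence intervals.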